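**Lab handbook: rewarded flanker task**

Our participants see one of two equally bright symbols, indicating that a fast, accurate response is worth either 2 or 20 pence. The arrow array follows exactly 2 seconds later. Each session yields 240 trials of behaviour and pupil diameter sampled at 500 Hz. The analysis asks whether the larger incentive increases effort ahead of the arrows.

1. Use dilation rate as the primary outcome. Preparation seems to come late and the pupil follows slowly, so mean diameter against a pre-cue baseline may conceal an incentive effect.
2. Clean blinks, align to the arrows and pool all conditions. Fix the window's start where the final rise begins, around −700 ms. Pooling stops the desired result from guiding your choice.
3. Stop at +300 ms, because cognitive responses to the arrows need about 400 ms to appear. Use +200 ms if they could trigger the faster light reflex.
4. For each participant's condition averages, calculate Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is diameter and t is seconds. Skip baseline subtraction, since it cannot alter this slope.
5. Compare incentives within participants, because a steeper rise suggests greater preparation. Arousal may also contribute, so check whether steeper rises accompany quicker answers.
6. Inspect linearity and try neighbouring windows, as these limits have had little validation.
7. Report diameter secondarily, since it can reveal effects in simpler tasks.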